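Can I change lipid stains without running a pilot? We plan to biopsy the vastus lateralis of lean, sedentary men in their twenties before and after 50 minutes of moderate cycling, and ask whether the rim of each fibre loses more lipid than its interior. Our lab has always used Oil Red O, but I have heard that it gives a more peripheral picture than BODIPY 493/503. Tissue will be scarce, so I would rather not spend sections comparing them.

Where lipid appears in these fibres depends on the dye. Oil Red O puts nearly half its signal within 5 µm of the membrane, while BODIPY puts just over a quarter there. After exercise, Oil Red O may show only peripheral loss where BODIPY shows central loss too. The cause is unsettled, and BODIPY is not proven unbiased, but it finds about twice as many droplets and measures content more repeatably. That holds for your muscle and population, so you need no pilot.

Put each man's paired 5 µm cryosections on one slide. Fix for 1 hour in 3.7% formaldehyde, permeabilise for 5 minutes in 0.5% Triton X-100, and label laminin and fibre type. Apply BODIPY for 20 minutes in darkness, then image within a day, exciting at 488 nm and collecting at 570–650 nm.

Start with at least 13 fibres per type per biopsy. With uniform thresholds, calculate 100 × stained area / region area for the outer 5 µm and the interior, and test the region-by-time interaction. Go ahead and switch.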